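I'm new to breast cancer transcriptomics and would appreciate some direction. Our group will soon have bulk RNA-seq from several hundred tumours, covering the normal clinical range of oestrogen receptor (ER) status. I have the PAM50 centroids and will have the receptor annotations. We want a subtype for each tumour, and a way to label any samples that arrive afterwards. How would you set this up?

The standard recipe subtracts gene medians from a random subset with a fixed ER ratio and classifies once, and its weakness is that the answer depends on the draw. Some tumours match two centroids almost equally well, so a slightly different reference swaps their subtype. With RNA-seq, expect around one call in twenty to change between draws, even when the subset contains hundreds of tumours. I would use that recipe only to get started.

First, put the whole cohort through the same quantification and normalisation, and work on the log2 scale. Select at least 50–100 tumours at random, in a ratio of 60 ER-positive to 40 ER-negative. Find each PAM50 gene's median in that selection and subtract it from every tumour. Compute Spearman correlations with the centroids, and label each tumour with its best match.

Next, build the reference you will actually use. This is the stage that makes the difference. Sort the entire cohort by those labels and calculate each gene's mean in each subtype, from the values as they stood before centring. Then take the unweighted average of the subtype means. If Normal-like tumours are scarce, leave that class out, so that each gene's reference is its Luminal A, Luminal B, HER2-enriched and Basal-like means added together and divided by four. This is called the average of within-class averages.

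Subtract it from the original log2 matrix, taking care not to use the median-centred one, and find each tumour's best Spearman match again. Runs begun from different subsets now disagree on only about 1–2% of tumours.

Make these your reported subtypes, and flag any whose best and second-best correlations are nearly level. Keep the reference alongside your pipeline settings, since it belongs to that quantification and normalisation. When a late sample arrives, process it identically, subtract the stored reference, and assign its best-correlated centroid.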